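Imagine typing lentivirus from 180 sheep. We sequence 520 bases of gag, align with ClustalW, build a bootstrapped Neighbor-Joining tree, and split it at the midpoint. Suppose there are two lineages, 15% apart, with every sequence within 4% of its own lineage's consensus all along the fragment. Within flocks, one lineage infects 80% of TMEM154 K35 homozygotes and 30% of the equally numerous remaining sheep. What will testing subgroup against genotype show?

Neighbor-Joining was developed for sequences with a single branching history, such as genes from separate species, and it relies on every part of the alignment sharing that history. Lentiviruses can break this assumption, because reverse transcriptase switches templates and coinfected sheep can produce recombinants. A mosaic gag sequence would be forced into one subgroup or the other, which could distort your counts.

Your sequences, though, have the property the method needs. A recombinant between these lineages would contain a stretch resembling the other lineage, about 15% from its own consensus, whereas yours stay within 4% all along the fragment. Recombination within a lineage could shuffle the tips without moving anything across the main split. Recombination elsewhere in the genome would leave the gag assignments correct, although it limits what you can infer about other genes. It would take dozens of misassigned animals to erase your contrast, and you should have essentially none.

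Midpoint rooting also relies on roughly similar evolutionary rates, since one very long branch can pull the root into a cluster. Here the lineages differ at about 78 sites, and each sequence differs from its consensus at no more than about 21. That leaves too little room for such a branch, so the midpoint should fall between the lineages, on a branch with strong bootstrap support.

Your test should show a strong, real association between gag subgroup and TMEM154 genotype. With 90 sheep per group, expect the lineage in about 72 K35 homozygotes and 27 of the others, giving an odds ratio near 9 and a pooled chi-square of roughly 45, with p far below 0.001. Because the contrast holds within flocks, a flock-stratified test should agree. You can report that subgroup distribution differs by host genotype, with gag serving as a marker of the lineage.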